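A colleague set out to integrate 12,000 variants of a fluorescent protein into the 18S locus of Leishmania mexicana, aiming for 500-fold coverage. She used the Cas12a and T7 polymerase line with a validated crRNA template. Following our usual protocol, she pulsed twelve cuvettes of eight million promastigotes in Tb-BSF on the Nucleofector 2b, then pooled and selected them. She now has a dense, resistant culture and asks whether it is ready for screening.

This pool is very unlikely to have the intended coverage. Her roughly 10⁸ cells should give around 60,000 transfectants in Tb-BSF, or five per variant, against a target of six million. A dense culture says little about how many cells founded it.

She should rebuild with Cas12a cutting plus the Lonza Basic Parasite Nucleofector kit. Expect about 20 times the efficiency, or one transfectant per 70–100 cells. Each kit cuvette takes 10⁸ washed cells in 100 µL of kit reagent, plus 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water, heat-sterilized. One X-001 pulse is followed by recovery in 20–50 mL and selection six hours later.

Dividing six million by a million transfectants per cuvette gives six cuvettes, and ordering twelve covers shortfalls. Support for that rate is narrow, so she should verify it by early limiting dilution, using −ln(fraction of empty wells) ÷ input cells per well. She should then sequence the pool against the plasmids before screening.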